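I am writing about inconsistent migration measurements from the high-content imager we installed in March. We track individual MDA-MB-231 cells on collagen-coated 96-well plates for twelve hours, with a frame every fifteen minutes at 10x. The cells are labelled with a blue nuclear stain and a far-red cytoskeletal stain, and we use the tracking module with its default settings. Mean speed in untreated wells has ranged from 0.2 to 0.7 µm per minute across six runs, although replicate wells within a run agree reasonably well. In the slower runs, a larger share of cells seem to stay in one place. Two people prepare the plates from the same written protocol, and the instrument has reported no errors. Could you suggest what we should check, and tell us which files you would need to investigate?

Agreement within runs suggests a difference in plate preparation, and I would check the staining first. The stationary cells could be inhibited by the labels, although tracking errors can look similar. Start by manually tracking about 30 cells from both the fastest and slowest runs. If the difference disappears, the analysis is responsible. Otherwise, work through the first four checks below.

1. Identify the far-red stain, and omit it if you only track nuclei. SiR-actin and SiR-tubulin stabilise their targets and can slow migration, so differences in dose, incubation, washing or verapamil use matter. Use 100 nM or less for SiR-tubulin. SiR-actin can disturb some cells over several hours even at 100 nM, so if you need actin, try the weaker-binding SiR-XActin at 0.5 to 1 µM, added two hours ahead and left in, without verapamil. Its effect on your line is uncertain, so check speeds against unstained cells.
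2. Check the nuclear stain and exposure. Hoechst with repeated violet or UV illumination is phototoxic, typically slowing cells progressively. Try 50 to 100 ng/mL with minimal exposure, or use a nuclear fluorescent protein.
3. Compare how each person actually prepares plates, particularly collagen concentration, coating time, drying, cell density and time since seeding. Standardise these and the serum lot.
4. Verify 37 °C, CO2 and humidity independently, and allow 30 to 60 minutes for equilibration.
5. Review the tracking defaults. Allow links of about 30 to 40 µm per frame so fast cells are retained, and exclude debris and dead cells.

The most useful next experiment is one plate, with half prepared by each person, containing unstained, nuclear-only, far-red-only and double-stained wells. Track all by transmitted light, and include double-stained wells that receive no fluorescence excitation. This separates operator, dye and light effects. If labelling remains a problem, transmitted-light tracking is a good permanent option.

To investigate, I would need raw image series with metadata from two untreated wells each in a fast and a slow run, plus the track exports and tracking settings for all six runs. Please also include environmental logs, the protocol, and a run list giving operator, passage number, and stain names, lots, concentrations and timings.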